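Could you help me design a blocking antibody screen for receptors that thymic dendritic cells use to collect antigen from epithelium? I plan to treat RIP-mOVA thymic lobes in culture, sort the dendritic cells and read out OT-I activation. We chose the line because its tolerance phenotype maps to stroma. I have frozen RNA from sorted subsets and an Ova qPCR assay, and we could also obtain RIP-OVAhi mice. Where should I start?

First establish that your dendritic cells cannot make ovalbumin, or the screen may not measure uptake. Stromal tolerance does not settle this. Expect standard qPCR to detect Ova in several RIP-mOVA antigen-presenting subsets, dendritic cells among them, perhaps because ordinary cDNA includes antisense.

Make separate cDNAs using the reverse primer for sense, the forward primer for antisense, and no primer for background. Validate on mature medullary epithelium. Proceed only with subsets that lack sense RNA yet activate OT-I cells without added peptide. Otherwise, verify and use RIP-OVAhi, whose signal stays within that epithelium, although its antigen is secreted.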